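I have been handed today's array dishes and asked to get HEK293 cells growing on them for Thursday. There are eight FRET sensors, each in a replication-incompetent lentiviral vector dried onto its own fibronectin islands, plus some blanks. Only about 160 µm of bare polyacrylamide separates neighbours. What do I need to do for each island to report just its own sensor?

My instinct is to rinse before and after seeding, but that can worsen cross-contamination, perhaps by pushing vector or poorly anchored cells across those tiny gaps. The dried vector should mostly stay if I leave it alone. So I will add cells gently to the dry dishes, wait 30 minutes at room temperature, and move them to the incubator with the medium unchanged. The gel already stops growth between islands. This is only one lab's experience, so on Thursday I will check what share of cells on the blanks glow.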